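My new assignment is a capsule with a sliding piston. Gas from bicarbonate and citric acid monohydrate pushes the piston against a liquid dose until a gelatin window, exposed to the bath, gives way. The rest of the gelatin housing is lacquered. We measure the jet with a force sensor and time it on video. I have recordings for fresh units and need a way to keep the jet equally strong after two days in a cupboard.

Piston or not, the window's strength at rupture sets the driving pressure, and soaking appears to erode that strength. Drying the acid would remove water the reaction uses to get going, prolong the soak and perhaps halve the pressure or worse. So I will keep the monohydrate, assemble and foil-seal at 15–19% relative humidity, and store at room temperature without desiccant. If dried acid becomes unavoidable, I will enteric-coat the housing and window and pressurize in gastric fluid first. This geometry is unproven, so I will plot jet force against firing delay for fresh and stored units.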